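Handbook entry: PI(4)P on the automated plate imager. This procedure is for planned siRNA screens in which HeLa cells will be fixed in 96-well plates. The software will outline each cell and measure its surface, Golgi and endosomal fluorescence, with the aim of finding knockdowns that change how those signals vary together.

Each cell sits in just one well, so one stain must supply all three measurements. Antibodies would need saponin wells for the surface and digitonin wells for the Golgi. Use purified, dye-labelled SNAP-P4C and retain every step, since its broader coverage comes from separate experiments and may depend on the conditions.

1. Dispense 4% paraformaldehyde/0.2% glutaraldehyde in PBS at 37°C to preserve the cells. Allow 20 minutes at room temperature.
2. Rinse twice, then neutralise aldehydes with 50 mM ammonium chloride in PBS for 20 minutes.
3. Cool the plate on ice and exchange into staining buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).
4. Block, permeabilise and label together using 5% BSA, 0.5% saponin and 500 nM probe for 45–60 minutes on ice.
5. Remove free probe with three cold washes.
6. Secure the label with 2% paraformaldehyde for 10 minutes on ice and 10 at room temperature, then quench and rinse.

At setup, confirm specificity in separate wells with a Golgi marker. GSK-A1 should dim the surface and PI4KIIIβ-IN-10 the Golgi relative to vehicle (100 nM, 30 minutes before fixing). Then acquire all three compartments from every well.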